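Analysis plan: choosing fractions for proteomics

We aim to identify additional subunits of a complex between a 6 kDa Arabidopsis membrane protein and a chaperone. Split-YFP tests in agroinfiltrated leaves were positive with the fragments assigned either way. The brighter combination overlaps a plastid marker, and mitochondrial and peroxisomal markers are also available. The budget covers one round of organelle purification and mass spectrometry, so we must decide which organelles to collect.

The usual choice would be plastids, following the brighter combination, but a tag can block delivery to another organelle without preventing fluorescence. We could then discard a fraction containing the complex.

Before purifying anything, we will image both fragment assignments against all three markers. We will repeat this with the small protein tagged at its other end, and titrate from OD600 0.1 per strain. Any organelle reproducibly labeled at low expression in any configuration will remain a candidate for collection. Those labeled only at high expression will first require confirmation with untagged protein.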